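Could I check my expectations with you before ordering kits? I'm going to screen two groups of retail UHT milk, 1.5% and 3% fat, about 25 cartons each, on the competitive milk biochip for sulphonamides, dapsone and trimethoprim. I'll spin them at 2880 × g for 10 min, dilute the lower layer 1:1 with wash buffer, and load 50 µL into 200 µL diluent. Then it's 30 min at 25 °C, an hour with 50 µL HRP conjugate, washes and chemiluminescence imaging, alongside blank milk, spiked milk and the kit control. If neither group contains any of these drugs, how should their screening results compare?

Light from each spot reports how much HRP conjugate remains bound to its antibody after washing. Drug in the milk competes with that conjugate, so drug-free milk gives near-maximal light and residues dim it. To mimic a residue, something else in the milk must substantially reduce conjugate binding or enzyme output.

Fat is the obvious candidate, since it could coat the surface or hinder binding, and one group starts with twice as much. Centrifugation removes some, although the small globules in homogenised UHT milk separate incompletely. The sample is then diluted twofold and a further fivefold, so even with no skimming the wells would contain only about 0.15% and 0.3% fat before conjugate is added. Washing removes most of that before imaging, leaving little to scatter light. A small signal shift is possible, but changing the classification would require suppression comparable to that from drug at the screening cut-off, which is unlikely from so small a difference.

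UHT treatment also denatures whey proteins and forms Maillard products, which could shift the baseline against a fresh-milk blank. However, both groups have had this treatment, and those products do not closely resemble the target drugs. Native milk peroxidase is inactivated by the heating, so it should contribute no extra light. Using drug-free UHT milk for the planned blank and spike would reveal any appreciable offset or masking.

If neither group contains the drugs, both should screen negative for the sulphonamides, dapsone and trimethoprim, with high, overlapping signals close to the blank milk and no meaningful difference between 1.5% and 3% fat. Any small apparent concentrations below the cut-off should be read as background. The spiked milk should show reduced light at the corresponding spots, and the kit control should fall within its stated range. The kits can be ordered on that expectation.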